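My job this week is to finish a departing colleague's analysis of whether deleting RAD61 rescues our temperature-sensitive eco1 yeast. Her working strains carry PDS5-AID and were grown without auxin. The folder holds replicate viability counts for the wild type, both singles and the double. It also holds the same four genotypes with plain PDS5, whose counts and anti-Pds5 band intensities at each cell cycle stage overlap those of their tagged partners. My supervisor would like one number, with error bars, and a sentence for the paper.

Pds5 works closely with both of these genes on cohesin, so this is the sort of place where an idle degron could matter. The trouble comes when the tag lowers the protein on its own and the mutants feel a shortage that the wild type shrugs off. If all I had were a healthy tagged parent, I would be ordering an antibody and setting up crosses.

Her folder already answers the question, though. The antibody recognizes Pds5 itself, the levels agree at matched stages, and the mutants behave alike with either allele. This tag is harmless for this assay, as many are, and I can read the genetics normally.

I'll calculate the viable fraction at the restrictive temperature for each culture of the working strains. My number is the mean for eco1 rad61Δ minus the mean for eco1, in percentage points, with a confidence interval from the independent cultures. The wild type and rad61Δ go alongside for reference. If the interval sits above zero, I'll write that deleting RAD61 suppresses the eco1 defect.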